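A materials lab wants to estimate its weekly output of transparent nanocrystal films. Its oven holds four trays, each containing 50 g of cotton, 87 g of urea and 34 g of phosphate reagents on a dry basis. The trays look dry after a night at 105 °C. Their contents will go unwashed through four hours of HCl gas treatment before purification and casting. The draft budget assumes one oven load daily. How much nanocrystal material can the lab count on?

Weekly output equals cellulose per load times usable loads times yield. A load is usable only when cured, because undercured material blackens irreversibly almost on contact with HCl gas, even at room temperature. Daily unloading could therefore supply nothing fit for clear films.

The cycle time follows from what leaves each tray. Evaporation removes water, bringing the contents toward 50 + 87 + 34 = 171 g. Urea then decomposes at a steady rate, and its labile products add a slower tail. The final mass should thus approach 171 − 87 = 84 g, plus some retained ammonia. Neither dryness nor whiteness reveals this endpoint.

Weigh the trays periodically during ventilated heating at 105 °C, and unload when the tail is almost level. Expect two to three days and budget 72 hours. Gas a small sample first, extending the cure if it blackens.

That allows two loads weekly. Assuming roughly 70% yield, output is 200 g × 2 × 0.7, or about 280 g. The timing is based on one formulation, so verify it with the oven full.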